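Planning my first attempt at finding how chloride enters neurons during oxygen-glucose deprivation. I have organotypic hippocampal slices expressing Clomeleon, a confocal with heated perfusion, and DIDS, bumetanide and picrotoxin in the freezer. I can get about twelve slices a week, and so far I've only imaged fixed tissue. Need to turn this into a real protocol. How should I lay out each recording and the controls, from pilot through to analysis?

I'd start by getting a reproducible untreated response and finding out how much of it is pH. Oxygen-glucose deprivation (OGD) acidifies neurons, which quenches Clomeleon's YFP just as chloride does.

Spend two weeks on pilots, using slices of one age. Anchor them, perfuse bicarbonate ACSF at 2 to 3 mL/min and 32 to 34 °C, and allow 20 minutes to settle. Excite at 440 or 458 nm and collect CFP and YFP simultaneously, taking a small CA1 stack every 30 seconds at low power, since swelling shifts the focus. Once you can hold a flat ratio for an hour, try OGD: replace glucose with equimolar sucrose and bubble with 95% N2/5% CO2 for at least 30 minutes beforehand. Use short, gas-tight tubing, because oxygen leaking back is a common cause of weak responses. Start with 8 minutes and adjust.

For each experiment, record 10 minutes of baseline, 20 of drug or vehicle, OGD and 30 to 60 of reperfusion, keeping the drug present. Use 10 µM bumetanide for NKCC1, 100 µM picrotoxin for GABA-A receptors and 200 µM fresh DIDS for anion exchangers and channels, matching DMSO throughout. DIDS is unselective and fluoresces, so check it on a nonexpressing slice.

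Give each slice one insult. Each week, run two slices per drug and two with vehicle in random order, leaving four for sham switches, calibration and pH measurements with SNARF. Check pH with any effective drug too. Calibrate in high potassium standards spanning 0 to 140 mM chloride with 10 µM each of nigericin and tributyltin, at several pH values. Four weeks gives eight slices per group, enough for large effects.

If a blocker alone raises apparent chloride, it may be depolarizing the cells and driving entry through other routes. Before blaming pH, repeat with gluconate replacing all but about 8 mM of external chloride, which should remove a rise due to influx. If you can, check for depolarization in current clamp.

Analyze blind, registering the stacks, subtracting background and calculating somatic YFP/CFP. Measure OGD responses from the settled baseline in drug, and report the drug's own shift separately. Average cells within each slice, then compare changes during OGD and reperfusion against vehicle, with culture batch as a blocking factor. Partial block is plausible, so combine drugs next if none works alone.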